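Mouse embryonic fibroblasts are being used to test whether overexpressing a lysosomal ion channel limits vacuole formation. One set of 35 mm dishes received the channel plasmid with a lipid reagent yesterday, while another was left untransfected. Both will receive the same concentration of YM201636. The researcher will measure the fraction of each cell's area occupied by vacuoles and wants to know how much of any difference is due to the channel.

Vacuole area reflects the concentration of inhibitor that stays dissolved. Write that concentration as C × (1 − f), where C is the intended dose and f is the fraction precipitated.

YM201636 has been seen to precipitate with transfection reagents, and aspirating once leaves some reagent in place. Thus f may be larger in exactly the dishes that express the channel, imitating a rescue. Because f has not been measured, it cannot be corrected afterwards. Seeing vacuoles establishes only that f is below one.

It follows that the residue must go before the drug arrives. Each rinse removes part of what remains, so rinse all dishes at least three times, adding 2 mL of warm complete medium, rocking and aspirating without drying the cells. Then apply inhibitor prepared in reagent-free medium, at a dose and duration established in washed fibroblasts.

Three rinses is a working rule rather than a tested optimum. If it suffices, mock-transfected and untransfected cells should vacuolate alike, and treated dishes should show no more particles than transfected vehicle controls. Otherwise, add rinses before raising C.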